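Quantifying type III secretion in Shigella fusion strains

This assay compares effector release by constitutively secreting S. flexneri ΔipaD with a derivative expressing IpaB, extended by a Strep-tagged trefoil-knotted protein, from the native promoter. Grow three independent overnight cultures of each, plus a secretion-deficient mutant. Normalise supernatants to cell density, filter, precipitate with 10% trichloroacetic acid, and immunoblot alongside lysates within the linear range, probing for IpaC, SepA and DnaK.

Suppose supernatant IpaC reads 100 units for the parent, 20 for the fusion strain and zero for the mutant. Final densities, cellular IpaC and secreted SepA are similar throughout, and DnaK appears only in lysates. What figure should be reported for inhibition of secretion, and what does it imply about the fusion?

If the apparent inhibition turned out to be wrong, what could have escaped your controls? One possibility is selective loss of IpaC after export, through aggregation, filtration or degradation, which SepA might not share. That would require the fusion sample to lose four-fifths of its IpaC relative to an identically handled parent. Similar SepA argues against a general recovery problem, and nothing here suggests such a large selective one.

The other possibility is that the foreign protein harms the cells or reduces effector production, particularly since ipaC lies just downstream of ipaB. Toxicity sufficient to cut release fivefold should leave some mark, yet final density is unchanged, SepA export through its separate pathway is normal, and DnaK shows no lysis. Similar cellular IpaC shows that substrate remains available. Those controls cannot see a specific effect on the number or activity of secretion machines, but that would still be inhibition of type III secretion, and would only change its explanation.

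Report about 80% inhibition of IpaC secretion relative to the ΔipaD parent, calculated as (100 − 20)/(100 − 0), with the mutant defining zero. The fusion impairs type III export without evident general toxicity, as expected if IpaB enters the apparatus and the folded knot stalls it. The figure does not mean that 80% of needles are plugged. To establish physical lodging, show that the fusion copurifies with needle complexes, using MxiG to check that both strains yield similar amounts.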